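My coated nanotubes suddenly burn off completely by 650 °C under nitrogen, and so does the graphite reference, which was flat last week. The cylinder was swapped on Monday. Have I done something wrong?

Probably not. Oxygen is almost certainly reaching the furnace, because graphite doesn't lose weight in nitrogen at 650 °C. Such complete burning suggests a lot of it, so my first bet is that Monday's cylinder is air or oxygen, or that the wrong line was connected. Read the cylinder label rather than trusting its colour, trace the tubing to the instrument, and check which gas the method selects. If it is oxygen, close it and tell whoever manages the gases, since the regulator may not be rated for it.

If it really is nitrogen, the purge may not be arriving. Check that the valves are open, the regulator is at the instrument's specified pressure, and gas is leaving the exhaust. Then test the disturbed fittings with leak detection fluid and inspect the furnace seal, although a small leak usually causes only gradual loss.

Once you've fixed it, flush for an hour and rerun fresh graphite, which should stay flat. If it still burns, borrow a cylinder known to be good. A flat trace then points to Monday's gas, while continued burning calls for a service visit.

Repeat all nitrogen runs made since the swap, purging for 20 to 30 minutes before heating. Those traces say nothing bad about your nanotubes, but save the remaining material until the graphite passes.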